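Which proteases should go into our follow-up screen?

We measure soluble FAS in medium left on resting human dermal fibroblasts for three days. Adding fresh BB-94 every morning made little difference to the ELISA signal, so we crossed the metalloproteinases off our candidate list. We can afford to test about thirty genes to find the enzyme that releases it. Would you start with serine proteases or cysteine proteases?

Put ADAM17 back on the list and test it before ordering anything else. Slow, unstimulated shedding can depend on ADAM17 and still largely survive high doses of BB-94, even with daily replacement. Your screen could therefore omit the gene you are looking for.

Make stable populations with two independent lentiviral ADAM17 shRNAs, alongside non-targeting, empty-vector and untransduced controls. After selection and recovery, condition fresh medium for 72 hours, blotting for ADAM17 at both ends of that period. Express soluble FAS per cell and calculate the reduction as 1 − (knockdown ÷ non-targeting). Use at least three biological replicates and two isolates.

If both hairpins lower release, build the follow-up around ADAM17. Suppression by overexpressed TIMP-3, but not TIMP-1 or TIMP-2, would support that choice, provided a caspase-3 assay shows no apoptosis. Move on to other families if strong depletion changes nothing and the confidence interval excludes a meaningful drop. Repeat the test if depletion is poor or the hairpins disagree.

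The evidence for this drug failure comes from one substrate in one cell type, so your fibroblasts may differ. The knockdown will tell you.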